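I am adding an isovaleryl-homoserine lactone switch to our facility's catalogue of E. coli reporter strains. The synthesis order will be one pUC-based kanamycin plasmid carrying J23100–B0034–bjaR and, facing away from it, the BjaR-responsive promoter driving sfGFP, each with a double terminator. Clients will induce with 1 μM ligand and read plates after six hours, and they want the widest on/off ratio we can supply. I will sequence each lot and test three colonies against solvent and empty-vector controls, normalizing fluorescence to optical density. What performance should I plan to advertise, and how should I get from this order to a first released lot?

My on/off ratio will probably be set by the off state. A 1 μM dose should be ample for BjaR, and six hours is plenty for sfGFP to mature, so I doubt brightness will limit me. Read-through from bjaR is also unlikely, since the units face apart and are terminated.

What bothers me is the amount of regulator. J23100 with B0034 is a strong combination, and pUC multiplies it by hundreds of copies. LuxR-family activators can turn on their promoters without ligand when sufficiently abundant, and every extra reporter copy adds basal signal. Once induced output saturates, further BjaR can only raise the floor and burden the cells. I risk a strain that glows in solvent, induces only a few-fold and favours mutants that have lost expression. I cannot be sure how leaky BjaR will be, but this design pushes it in the wrong direction for what clients want.

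My release checks would reveal that problem without fixing it. Sequencing would confirm the intended construct, three colonies would agree with each other, and the empty vector would show me the leak only after I had paid for synthesis. Simply choosing the weakest promoter is a gamble too, because too little BjaR would sacrifice the on state. A small comparison now is cheaper than a second design round.

I will change the order to three versions on a p15A kanamycin backbone, driving bjaR from J23100, the intermediate J23106 or the weak J23114. I will run my planned six-hour assay on each and keep the one with the best background-subtracted ratio, provided it grows normally and its off signal is not so close to background that the ratio is just noise. That version gets sequenced and released through my usual three-colony test. Until then I will advertise no fold change, and afterwards only the measured range.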